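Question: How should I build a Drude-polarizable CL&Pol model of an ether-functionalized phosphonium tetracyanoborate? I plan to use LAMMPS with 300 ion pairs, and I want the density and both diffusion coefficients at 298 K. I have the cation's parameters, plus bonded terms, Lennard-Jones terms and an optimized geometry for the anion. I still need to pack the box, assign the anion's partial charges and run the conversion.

Best answer: Take care over the charges, because you are assigning numbers to atoms that are hidden behind other atoms. When interior quantities are inferred from an exterior signal, quite different sets can fit about equally well. They stop being interchangeable once the model reacts to what happens at short range.

Your boron and four carbons sit inside a shell of nitrogens, so the customary potential fit, CHELPG, probably pins them down badly, and induced dipoles probably magnify the error. The explanation is unproven, but the symptom in this liquid is clear. With CHELPG and Drude particles, the anions clump and you underestimate both diffusion coefficients about four- to sevenfold, even if a nonpolarizable trial looks sensible.

Use atomic dipole moment corrected Hirshfeld (ADCH) charges, which divide up the electron density directly and here give agreement with experiment. Export your anion's wavefunction to Multiwfn and take the corrected values from the ADCH analysis. Average the carbons, average the nitrogens, and make the total exactly −1. Enter those unscaled charges first, and add the Drude particles afterwards.

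Then open the pair coefficients and make sure that only cation–anion well depths have been scaled. If like-ion pairs are scaled too, expect a low density and diffusion ten to twenty times too fast.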